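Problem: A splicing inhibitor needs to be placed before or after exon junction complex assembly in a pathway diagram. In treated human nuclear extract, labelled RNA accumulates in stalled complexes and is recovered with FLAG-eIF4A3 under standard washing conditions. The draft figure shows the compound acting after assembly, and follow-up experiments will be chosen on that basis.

Such bands arise when eIF4A3 either clamps onto RNA or simply accompanies the spliceosome, so they cannot establish the order. Repeat with tagged eIF4A3 and Y14 in separate splicing reactions. Capture and wash each with and without 1% Empigen BB, omitting crosslinking. The detergent releases loose eIF4A3 but preserves deposited eIF4A3–MAGOH–Y14, including Y14's indirect hold on RNA. Retention by both baits supports a block after assembly. An eIF4A3 band confined to mild buffer indicates recruitment only. Evidence across substrates is thin, so confirm that untreated spliced mRNA survives your washes.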